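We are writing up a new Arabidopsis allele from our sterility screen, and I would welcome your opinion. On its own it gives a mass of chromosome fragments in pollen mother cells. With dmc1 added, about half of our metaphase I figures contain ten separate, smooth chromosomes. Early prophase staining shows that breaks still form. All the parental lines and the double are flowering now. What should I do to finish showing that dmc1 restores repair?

Let anaphase II decide, because those smooth chromosomes may contain breaks that stay hidden until sisters part, probably owing to cohesion. Score about 50 or more anaphase II to early telophase II cells per genotype, including wild type, across several plants. Compare each plant's fragmented fraction and fragment counts among the double and both singles. Then check whether seeds per silique approach the dmc1 value. Claim restored repair only if late fragmentation is near the dmc1 level. If nearly all late cells are fragmented, report a milder phenotype with defective repair.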